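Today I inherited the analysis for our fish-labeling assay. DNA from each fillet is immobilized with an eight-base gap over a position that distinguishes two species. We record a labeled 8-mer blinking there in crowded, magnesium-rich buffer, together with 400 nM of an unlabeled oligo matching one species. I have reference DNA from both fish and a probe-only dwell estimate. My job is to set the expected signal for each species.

I could reuse that dwell estimate, but that assumes the oligo only takes empty sites. At 400 nM, a complementary strand may markedly shorten visits too, even without a toehold, so I would predict too much signal.

I will titrate from zero to 600 nM on both references, giving me matched and mismatched cases. At each step I will fit dwell and count events separately, then base the expected signal on their product. Experience elsewhere is mixed, so I need to see whether my own dwells fall before choosing a model.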